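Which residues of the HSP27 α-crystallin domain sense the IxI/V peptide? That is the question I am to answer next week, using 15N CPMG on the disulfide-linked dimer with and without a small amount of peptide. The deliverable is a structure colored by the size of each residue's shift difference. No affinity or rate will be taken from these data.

My one modeling choice is whether free and bound protein can share an R2. That would matter if I needed a Kd, since on this domain the shared value leads to an estimate about tenfold above what titration gives. But my figure uses only |Δω|, which that same fit gets right. Pinning the bound population to a titration and releasing bound R2 would hardly alter the colors.

So I will calculate effective relaxation rates for both samples and pick out residues whose dispersion appears or changes with peptide. The peptide-free sample will stop me from attributing the domain's own motions to binding. I will fit the responsive residues to a common two-state process, extract each |Δω|, and mark overlapped or unassigned positions in gray. The legend should say that these residues sense binding, since a shift change need not mean direct contact.

I will go ahead with the ordinary equal-R2 analysis and make the map from it.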